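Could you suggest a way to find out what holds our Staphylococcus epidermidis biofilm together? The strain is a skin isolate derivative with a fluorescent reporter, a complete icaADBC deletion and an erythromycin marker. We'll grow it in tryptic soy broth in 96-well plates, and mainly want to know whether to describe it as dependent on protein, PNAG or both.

The customary periodate and proteinase K comparison infers composition from what washes away. That can mislead when a supporting polymer is modified but stays in one piece. In some labs, though not all, periodate leaves PNAG-dependent biofilms attached, probably for this reason, so people with PNAG producers should check with the cleaving enzyme dispersin B.

That mistake requires PNAG to be present, however, and your strain lacks the operon that makes it. There is none to overlook.

Go ahead with the ordinary assay. Treat washed wells for two hours at 37°C with 100 µg/ml proteinase K or 10 mM periodate, include matched buffers, and stain with crystal violet. If only the protease removes the biofilm, report it as protein-dependent and PNAG-independent.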